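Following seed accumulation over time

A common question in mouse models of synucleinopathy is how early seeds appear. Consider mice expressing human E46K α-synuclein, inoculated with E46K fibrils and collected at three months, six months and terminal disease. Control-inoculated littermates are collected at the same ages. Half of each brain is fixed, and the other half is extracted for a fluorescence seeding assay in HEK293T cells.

The decisive choice is the reporter, and for this combination of inoculum and host it should be full-length α-synuclein–YFP bearing both E46K and A53T. A reporter with only E46K may miss even terminal brains, flattening the entire time course. The suggested reason is that aggregates must grow quickly to persist in cells that divide every day. E46K would let the reporter take on the seed's fold, and A53T would supply the pace.

This guidance has a slim experimental basis, so confirm it by testing both constructs on terminal brains with proven inclusions. Purified fibrils are a poor substitute because they can activate reporters that fail with tissue.

Incubate for about four days, then express total aggregate fluorescence per cell. Judge each construct against its own littermate controls, and keep the one that discriminates best.

Interpret negatives alongside phosphorylated α-synuclein staining and insoluble total α-synuclein blots. Early positives can be real without symptoms or inclusions, but residual inoculum must be excluded. Injected mass multiplied by the brain fraction per well, divided by well volume, should be far below the lowest concentration detected in a fibril titration.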